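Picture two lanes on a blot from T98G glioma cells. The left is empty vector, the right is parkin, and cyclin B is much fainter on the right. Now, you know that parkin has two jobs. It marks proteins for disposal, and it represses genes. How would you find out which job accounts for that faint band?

Most of you would mutate cysteine 431. But that can knock out both jobs, so you would blame disposal even when repression was responsible.

Move the enzyme instead. Attach a nuclear export signal to normal parkin's N terminus, check that it leaves the nucleus, and compare it with equally abundant wild type. If message and protein both rebound, think repression. If only the message rebounds, probably both jobs matter. The evidence for this trick is still slim, and it fails for nuclear degradation, so confirm with promoter binding and protein half-life.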